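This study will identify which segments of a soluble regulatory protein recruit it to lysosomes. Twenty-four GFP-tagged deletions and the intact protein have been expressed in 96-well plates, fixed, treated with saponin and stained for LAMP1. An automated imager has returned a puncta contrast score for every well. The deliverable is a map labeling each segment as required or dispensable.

Assignments will rest on live replicate plates with near-endogenous expression and an independent lysosome label. For each cell, we will divide background-subtracted GFP summed within the marker mask by its whole-cell total, then compare with intact protein.

Existing scores will count as inconclusive. Extraction of cytosol can give badly targeted deletions excellent contrast, even when neighboring wells look diffuse, and processing can also destroy genuine puncta. Because reports differ on these effects, analysts must check each construct before and after processing.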